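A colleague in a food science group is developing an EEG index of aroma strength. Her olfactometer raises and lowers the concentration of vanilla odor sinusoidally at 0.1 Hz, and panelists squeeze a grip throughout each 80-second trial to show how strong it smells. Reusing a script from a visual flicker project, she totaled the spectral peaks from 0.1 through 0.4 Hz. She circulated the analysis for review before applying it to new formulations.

Base the index on 0.1 Hz alone, and add runs in which panelists smell the same sequence without reporting anything. The borrowed script suits rapid flicker with no synchronized movement. Here, judging and squeezing recur with every odor cycle and can create harmonics while changing the fundamental very little. A formulation could score highly just because it encourages busier squeezing.

Acquire both kinds of run with the high-pass set to roughly 0.02 Hz or under. Settle the electrodes beforehand, for example an average-referenced group centered on Cz.

Examine the traces for short responses as the odor builds, because a train of these can pass for a smooth rhythm in the spectrum. Take them out of all runs by one rule. From the original trial a, form b with a 0.5-second moving mean. Form c by giving b a 2-second median filter followed by a Gaussian filter 1 second wide at half maximum. Carry forward a − b + c. The windows can be matched to the odor responses, but must remain much shorter than the 10-second period.

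Fourier transform all eight cycles of each trial and average the log power over trials. The bins are 0.0125 Hz apart, so the index is the value at 0.1 Hz minus the average of those at 0.0875 and 0.1125 Hz. Also obtain phase coherence, |mean(exp(iφ))|, where φ is each trial's phase at 0.1 Hz.

Move on to formulations only if the index is reliably positive across the panel and coherence beats a random-phase null. Cleaning may leave no dependable fundamental, as can happen with slowly changing sound. That outcome should be reported as it stands, with no higher peak used as a replacement.

Support for this approach is narrow and does not come from odors, so compare grip and passive runs at every frequency. Harmonics that persist can be included at their passive values. Until then, show them separately as possible task effects and regard the index itself as tentative.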